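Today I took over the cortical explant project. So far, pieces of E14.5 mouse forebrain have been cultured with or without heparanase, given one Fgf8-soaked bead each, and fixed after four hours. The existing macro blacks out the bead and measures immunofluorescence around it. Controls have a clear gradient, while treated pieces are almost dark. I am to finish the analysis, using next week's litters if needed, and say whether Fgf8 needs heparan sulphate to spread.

The macro discards the thing I most need to see. Beads that start alike can diverge, and in tissue without heparan sulphate I should be prepared to lose about half the bead signal by four hours. Those dark explants might have been brighter than controls at one hour, in which case “failed to spread” would be wrong.

1. I'll use the new litters for fixation at one, two and four hours, handling both groups together and including blank beads.

2. In every explant I'll measure a thin band just inside the bead's outer edge. If it saturates, all groups get an extra, shorter exposure with identical settings.

3. I'll measure tissue separately, in 10 µm rings reaching about 200 µm. After subtracting the appropriate blank background from band and rings, I'll scale to the earliest controls' mean innermost ring, keeping different exposures apart.

4. I'll integrate each profile and inspect residuals for exponential and power-law fits. The latter is log I = a + b log d, with d in micrometres from the edge. Here b describes decay and a estimates log intensity at 1 µm.

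5. Before comparing any gradients, I'll run a treatment-by-time ANOVA on bead signal, with confidence intervals. The intercepts should tell a consistent story, but they come from tissue and cannot stand in for the beads.

6. Where beads match, I can assign area and slope differences to tissue. Where they don't, I'll report depletion and rely on earlier, matched times. I won't divide by final bead signal, because earlier output also built the gradient. If I end up with only a depleted endpoint, I'll say the two effects cannot be separated.

7. I'll call a group steady only if its consecutive profiles agree.

The evidence behind these timings is slim, so I'll move earlier if our beads require it. Fading would not tell me whether release rose or stability fell, and it might explain only part of the darkness.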